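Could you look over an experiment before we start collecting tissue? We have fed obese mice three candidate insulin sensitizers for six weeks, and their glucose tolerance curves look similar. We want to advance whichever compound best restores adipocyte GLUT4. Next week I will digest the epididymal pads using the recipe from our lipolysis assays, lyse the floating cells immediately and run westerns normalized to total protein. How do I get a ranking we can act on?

Change the isolation recipe first. Lipolysis buffers normally contain bovine serum albumin (BSA), and these cells should never meet it, even during digestion. Fat cells have so little protein that BSA left after several added washes still depresses GLUT4 per total protein. Uneven carryover could reorder your compounds. It can also produce a false antibody band at 60–65 kDa, just above GLUT4 at around 54 kDa.

1. Make a pH 7.4 buffer of 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin. Add 0.05% collagenase I.
2. Shake the minced pads in it at 37°C for 45–60 minutes and strain through 250 µm nylon.
3. Give the floating cells three washes in DPBS containing 5 mM glucose and 50 µg/mL gentamicin.
4. Mix two volumes of cells with one of 1% SDS plus protease inhibitors. Spin for 10 minutes at 14,000 × g and take the aqueous layer without lipid.
5. Assay by BCA, run about 10 µg and image total protein straight after transfer.

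Rehearse this week on a spare pad, treating half with BSA and half without. Little evidence exists on yield, so compare it yourself. Look for a thick band near 60 kDa, blot for BSA and reject any target band that rises and falls with it.

Also run 2.5–20 µg of lysate. Each lane's share of the combined signal, divided by its share of the combined load, should be close to 1. Saturation could otherwise make different compounds look reproducibly equal.

If your cells prove to need BSA, wash them thoroughly and validate actin as the reference, remembering that the false band can remain. Then rank the compounds by normalized GLUT4, with the mouse as the unit of replication.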